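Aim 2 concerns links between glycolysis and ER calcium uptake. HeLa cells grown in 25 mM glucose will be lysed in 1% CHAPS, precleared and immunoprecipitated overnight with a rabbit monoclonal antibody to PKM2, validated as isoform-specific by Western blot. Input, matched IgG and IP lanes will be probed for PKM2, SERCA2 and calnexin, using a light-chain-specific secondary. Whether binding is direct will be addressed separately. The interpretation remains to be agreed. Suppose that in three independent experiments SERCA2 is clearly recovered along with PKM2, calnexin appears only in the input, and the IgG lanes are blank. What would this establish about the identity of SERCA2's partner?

Recovery of an ER membrane protein with an abundant cytosolic enzyme could reflect incompletely dissolved membrane or adsorption during the overnight incubation. Bulk ER carryover should bring calnexin with it, however, and sticking to beads or immunoglobulin should appear in the matched IgG lanes. Neither occurs in three experiments. Antibody chains are also an implausible source of the bands, since the secondary detects light chain near 25 kDa, far from PKM2 at about 58 kDa and SERCA2 at about 110 kDa.

A more specific difficulty is that pyruvate kinase is oligomeric. PKM1 and PKM2 can form mixed tetramers, so even a perfectly selective antibody could recover SERCA2 held by a PKM1 subunit. That would matter considerably in material expressing comparable amounts of both. HeLa cells express overwhelmingly PKM2, making this a remote explanation, and any mixed tetramer captured would still contain PKM2. The same imbalance means that the experiment cannot show a preference for PKM2 over PKM1, which has little opportunity to compete.

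The remaining question is what the antibody captures in a CHAPS lysate. Western validation demonstrates discrimination between denatured proteins, whereas immunoprecipitation exposes the binding site to folded surfaces. A monoclonal could recognise such a surface on SERCA2, or on one of its partners, and collect that protein independently alongside PKM2. Control IgG has a different binding site and would remain blank, calnexin would stay behind, and every repeat would agree. Such cross-reactivity is only a modest risk, but none of the planned lanes addresses it, and it bears directly on naming the partner.

The result will therefore be read as good evidence that SERCA2 probably associates with a PKM2-containing complex, with no claim of isoform selectivity. Before that identity is described as established, the same immunoprecipitation will be performed on PKM2-depleted cells with comparable SERCA2 input. Loss of SERCA2 from the precipitate is the more likely outcome and would secure the assignment, whereas undiminished recovery would implicate another antibody target.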